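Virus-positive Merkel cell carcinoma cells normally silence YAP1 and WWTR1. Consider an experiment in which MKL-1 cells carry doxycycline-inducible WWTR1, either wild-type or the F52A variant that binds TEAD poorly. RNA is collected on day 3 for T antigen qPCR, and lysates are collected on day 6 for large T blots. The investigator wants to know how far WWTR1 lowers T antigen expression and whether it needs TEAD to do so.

Both questions require a third line, carrying inducible GFP in the same vector. F52A cannot serve as the baseline, because it can raise T antigen expression while wild-type WWTR1 lowers it. If wild-type halves the transcript and F52A hypothetically raises it 1.5-fold, their ratio presents twofold repression as threefold.

Grow all three lines with and without doxycycline, and calculate L = log2(induced/uninduced) for each. Report two effects, each with a two-sided test:

W = L(wild-type) − L(GFP)

M = L(F52A) − L(GFP)

The size of repression comes from W alone. Negative W with zero or positive M supports a requirement for TEAD, although it does not establish direct repression. Similar shifts in both suggest a TEAD-independent effect or overexpression stress.

Confirm that only wild-type induces the TEAD target CCN1 and that the blots agree with the RNA. A mutant that leaves CCN1 and growth unchanged may still raise large T. This rise is unexplained and has been documented in very few cell lines, so its size must be measured in the line at hand.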